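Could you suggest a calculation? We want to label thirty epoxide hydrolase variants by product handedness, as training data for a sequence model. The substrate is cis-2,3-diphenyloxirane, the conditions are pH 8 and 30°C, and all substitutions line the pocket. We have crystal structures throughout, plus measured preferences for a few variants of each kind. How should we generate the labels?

Unreliable structures would be most people's first concern, but yours are experimental. Ask instead whether the calculation reaches the step that decides the label, since meeting one requirement can conceal failure at the next. Some bacteria clear milk agar with one enzyme, yet grow poorly alone on milk protein for want of a second.

Counting near-attack poses, the customary shortcut, tests only water's approach. With phenyls on your reacting carbons, the deciding clashes and orbital alignment apparently come later. Even with extensive sampling, expect about half the labels to be wrong, in both directions.

For this substrate, compare the two transition states directly. Cut 300–350-atom clusters, optimise with B3LYP-D3(BJ)/6-31G(d,p), and add zero-point and SMD corrections (dielectric 4) to 6-311+G(2d,2p) energies. The method's record is short, so require it to reproduce your measured preferences. Then label each variant by its lower transition state, leaving near-ties unlabelled.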